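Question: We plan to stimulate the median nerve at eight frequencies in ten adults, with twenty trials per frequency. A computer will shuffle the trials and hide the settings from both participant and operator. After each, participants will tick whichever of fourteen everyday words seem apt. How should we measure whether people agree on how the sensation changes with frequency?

Best answer: Many would worry about the operator cueing answers, but nobody in the room knows the settings.

I would look at the fact that each observer decides what the response categories mean. Whenever that is so, a change that everyone notices can be entered under different headings, and comparing heading with heading misses it.

Your headings are the fourteen words. Someone who moves from "knocking" to "humming" and someone who moves from "throbbing" to "fizzing" at the same frequency agree about the transition, yet their word proportions may barely correlate. You could wrongly call the effect of frequency idiosyncratic. Subtracting each word's baseline won't help, because the changes remain in separate columns.

Measure distances between stimuli within each person, then correlate those across people. Make each participant's frequency-by-word table of proportions, omitting unfelt trials. Run a separate principal component analysis on each, centred but not standardised, keeping 95% of the variance. Take the Euclidean distances between frequencies from the scores. Eight frequencies give 28 unique distances, without the zero diagonal, which would inflate agreement. Calculate Pearson's r on these for every pair of participants, and report the mean.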